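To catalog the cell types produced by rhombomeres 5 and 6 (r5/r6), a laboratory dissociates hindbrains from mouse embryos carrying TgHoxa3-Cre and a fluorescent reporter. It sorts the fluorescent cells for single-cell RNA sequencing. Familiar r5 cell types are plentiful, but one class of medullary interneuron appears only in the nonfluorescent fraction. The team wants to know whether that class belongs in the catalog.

Question 1. Does the sort exclude an r5/r6 origin?

It does not. TgHoxa3-Cre omits caudal r6, whose descendants sort as nonfluorescent.

Question 2. Why is good recovery of r5 cells no reassurance?

The omission is regional, so r5 can be fully labeled while caudal r6 stays dark.

Question 3. What should the team do?

It should repeat the sort with MafB-Cre, after confirming in embryos that label covers all of r6, behind the Egr2-Cre r5 stripe. Fluorescent interneurons would suggest caudal r6, unless they express Cre late. Dark ones would support another origin.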